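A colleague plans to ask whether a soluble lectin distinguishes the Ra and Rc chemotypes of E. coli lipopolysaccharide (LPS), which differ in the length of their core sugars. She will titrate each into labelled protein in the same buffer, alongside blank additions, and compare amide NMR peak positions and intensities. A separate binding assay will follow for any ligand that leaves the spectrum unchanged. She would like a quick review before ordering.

The ligands suit the question. Rough LPS is a risky choice when it merely stands in for LPS generally: soluble E. coli transport proteins can seem unresponsive to it, yet give mappable shifts with smooth, O-antigen-bearing material. In this proposal the two rough chemotypes are themselves the subject, and a smooth preparation could not tell her whether the lectin distinguishes them. Her follow-up assay also keeps a quiet spectrum from being read as proof of no binding. She should order Ra and Rc and proceed as written.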